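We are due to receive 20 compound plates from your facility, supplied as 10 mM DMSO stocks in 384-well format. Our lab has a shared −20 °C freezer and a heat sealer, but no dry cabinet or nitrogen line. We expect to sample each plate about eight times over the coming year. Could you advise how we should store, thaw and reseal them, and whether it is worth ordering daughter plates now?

Yes, order daughter plates now. Your main risk is water, which DMSO absorbs whenever a plate is open and which promotes precipitation and degradation. I'd request eight single-use sets plus a spare, leaving the masters sealed for hit confirmation. Typical volumes are 1 to 2 µL per well in polypropylene, or nanoliter amounts in assay-ready plates if your doses are settled. That makes 180 plates, so if cost or space is tight, order two or three sets at 5 to 10 µL and use each three or four times. Leave columns free for controls.

Store the plates flat and foil-sealed at −20 °C, in airtight bags with indicating desiccant. Bag each set separately and keep it toward the back. Check that the freezer is not frost-free, since those warm up periodically.

Thaw plates in the closed bag at room temperature for about an hour, or longer if stacked, so that condensation forms on the bag. Avoid ice or the fridge, as DMSO freezes at about 18 °C. Once they are fully thawed, shake briefly and spin for a minute at about 1,000 × g before peeling. Look for precipitate, which a few minutes at 37 °C with shaking often redissolves.

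Open one plate at a time and reseal within about ten minutes, using fresh, peelable, DMSO-compatible foil. Around 170 °C for two seconds is a common starting point, but follow the foil maker's settings and practice on a spare plate containing DMSO. Repeated heat sealing flattens the well rims, so keep DMSO-resistant adhesive foil as a backup. With brief openings and fresh desiccant, you can manage well without nitrogen.

Log each thaw, and if you need a plate twice in one week, leave it sealed, dark and desiccated at room temperature between uses. Confirm important hits from fresh powder before building on them.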